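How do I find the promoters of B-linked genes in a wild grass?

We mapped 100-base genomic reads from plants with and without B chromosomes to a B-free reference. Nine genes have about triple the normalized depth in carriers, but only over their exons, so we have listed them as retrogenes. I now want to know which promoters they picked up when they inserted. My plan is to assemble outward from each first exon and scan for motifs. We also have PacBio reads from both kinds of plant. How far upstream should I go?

Best answer: First establish whether these genes needed new promoters. A complete duplicate may have brought its own, and it gives the same coverage pattern if its introns have diverged too far for short reads to align.

Map both PacBio sets with a genomic aligner. If carriers have excess depth through exons and introns, with many more variants in the introns, you have a complete copy. Compare its upstream sequence with the parent gene's promoter.

Then, in a separate pass, realign the candidate long reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Standard NGM-LR or BLASR settings can miss real retrocopies, so flat coverage in the first pass does not exclude one. Genomic reads that join exons directly support a retrocopy. Only those genes belong in your analysis of retrogene promoters.

Confirm each structure in other carriers, then follow its supporting reads upstream as far as they assemble reliably. Both mapping problems are known from examples in one fish group, and their frequency is unmeasured, so check all nine genes individually.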